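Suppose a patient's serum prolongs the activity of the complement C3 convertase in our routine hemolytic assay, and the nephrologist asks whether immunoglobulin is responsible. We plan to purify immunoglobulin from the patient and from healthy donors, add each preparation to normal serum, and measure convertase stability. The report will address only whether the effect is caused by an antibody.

Most people would start with this transfer experiment, and it is the right choice. Purified immunoglobulin can mislead when used to assign a properdin subtype, since properdin-inhibited antibodies often test weakly positive in normal serum. This request does not depend on subtype.

1. Purify both preparations identically, so that handling cannot explain a difference.
2. Add equal amounts to the same normal serum, so that only the immunoglobulin source varies.
3. Compare convertase decay, because prolonged activity is the effect in question.

If only the patient's immunoglobulin reproduces the stabilization, report an antibody cause.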